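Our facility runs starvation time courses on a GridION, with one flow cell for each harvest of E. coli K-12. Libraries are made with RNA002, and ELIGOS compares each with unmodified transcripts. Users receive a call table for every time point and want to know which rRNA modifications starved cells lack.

Most people first count every uncalled known site as lost, which overstates losses.

1. Process unstarved wild type identically and check which sites appear, because laboratories report mixed results.
2. Judge sites individually, because matching chemistry does not ensure matching detection. Normally, 23S m6A2030 appears, whereas m6A1618, the three m5C sites and m4Cm1402 do not.
3. Label absences undetermined where wild type is also uncalled or coverage is thin, since they reveal nothing.
4. Pursue the remaining absences, since those are informative. At A2030, suspect reduced RlmJ methylation.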